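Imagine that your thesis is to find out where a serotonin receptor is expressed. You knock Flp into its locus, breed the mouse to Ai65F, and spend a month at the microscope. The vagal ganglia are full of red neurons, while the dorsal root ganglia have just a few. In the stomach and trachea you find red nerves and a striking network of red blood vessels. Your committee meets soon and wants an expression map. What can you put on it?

Begin by assuming that those vessels are probably background. Ai65F can make tdTomato in tracheal, bladder and gut vessels without ever meeting Flp. The protein is real, so antibody staining and more experimental mice will only confirm the misleading picture.

Your first and most important step is to image mice carrying the reporter alone. Examine every organ on your map, because a clean organ cannot vouch for another. Match reporter copy number, staining and exposure.

Second, compare the genotypes one cell type at a time. A nerve may require Flp while the vessel beside it does not.

Third, remove whatever labeling they share, and state that it also appeared without Flp. The receptor might still be there, but you would need something like in situ hybridization to show it.

Fourth, consider developmental expression only for labeling that needs the driver. A red cell without adult transcript could reflect either history or leak.

Fifth, validate each tissue with single-cell transcripts or agonist responses, including dark cells. Count the cells that are both red and assay-positive. Divide by all red cells for predictive value, and by all assay-positive cells for sensitivity. Red cells can be trustworthy in both ganglia while the cross catches most responders in one and misses most in the other. Unless you know sensitivity is high, darkness does not demonstrate absence.

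Sixth, where labeling is sparse, repeat the functional assay in intact tissue to rule out a culture artifact, and try another reporter. If that is equally sparse, suspect the driver, which may make too little Flp in weakly expressing cells. Two driver copies might help, although that remedy is untested.

Finally, the evidence on these vessels is limited and qualitative, and the cause is unknown. Other reporters and drivers may behave differently. If your matched controls have dark vessels, you have driver-dependent labeling worth investigating.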